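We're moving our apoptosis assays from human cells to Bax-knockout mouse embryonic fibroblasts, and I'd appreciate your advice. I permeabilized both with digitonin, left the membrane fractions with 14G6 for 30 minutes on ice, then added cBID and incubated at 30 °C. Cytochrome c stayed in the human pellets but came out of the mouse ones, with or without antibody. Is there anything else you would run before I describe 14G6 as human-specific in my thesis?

Yes, repeat it with the antibody step at 30 °C, before any cBID is added. 14G6 binds mouse BAK much more slowly and weakly than human BAK, so ice can suffice for your human control while leaving the mouse protein mostly free. By the time your tubes warm up, cBID is already activating BAK and destroying the epitope.

1. Pre-incubate fractions from each species with 0.1 mg/mL 14G6 for 30 minutes, one set at 30 °C and one on ice.
2. Sample each for a native gel shift, then add cBID and measure release. Better binding should accompany better protection.
3. Carry warmed samples through without cBID, both with and without 14G6, to check that the membranes stay intact. Don't try to hurry binding with extra heat, as BAK activates at 43 °C.
4. If the block is incomplete, allow more time until binding levels off, and then raise the concentration.

If the mouse fractions are protected, write "inhibits mouse BAK after pre-incubation at 30 °C." Until you have checked, your mouse result is inconclusive.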